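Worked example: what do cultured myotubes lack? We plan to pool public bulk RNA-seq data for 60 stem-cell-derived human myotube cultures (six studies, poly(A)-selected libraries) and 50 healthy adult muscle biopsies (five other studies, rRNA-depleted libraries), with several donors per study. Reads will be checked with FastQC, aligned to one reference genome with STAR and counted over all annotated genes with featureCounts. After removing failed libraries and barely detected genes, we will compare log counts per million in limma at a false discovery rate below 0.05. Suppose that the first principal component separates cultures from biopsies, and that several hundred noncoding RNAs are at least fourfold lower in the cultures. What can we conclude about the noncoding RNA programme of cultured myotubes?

A library can only report the RNA that its preparation captures. Poly(A) selection keeps tailed transcripts, whereas rRNA depletion removes ribosomal RNA and keeps most of the rest. That remainder includes many snoRNAs, snRNAs, 7SK, 7SL, RMRP, poorly polyadenylated long noncoding RNAs and unspliced transcripts, whose intronic reads can be assigned to genes nested within them. The same RNA sample prepared both ways can easily show differences well above fourfold for these species.

Here, every culture was poly(A)-selected and every biopsy was rRNA-depleted. We would therefore expect many noncoding RNAs to look scarce in the cultures even if the cells contained just as much.

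Could differences between laboratories, platforms and culture protocols also dominate? They add variation, and donors within a study are not fully independent. However, with six studies on one side and five on the other, individual quirks should partly average out and are unlikely to rival the gap between cultured cells and adult tissue. Library preparation cannot average out, because it pushes the same way in every comparison. Counts per million will not restore uncaptured molecules, and limma cannot separate library type from sample type when the two coincide exactly. A small false discovery rate only tells us that the difference is consistent.

We therefore cannot conclude that cultured myotubes lack a noncoding RNA programme. Some of the differences may be real, but this list does not identify which. The first principal component likewise probably combines substantial biology with library chemistry.

To answer the question, compare cultures and biopsies prepared by the same method, preferably rRNA depletion, and account for study in the model. The existing data can support a tentative comparison of well-polyadenylated transcripts, renormalised within that set. Check any important noncoding candidate by random-primed RT-qPCR on total RNA from both sources.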